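Anyone screening bacterial extracts for proteins that bind the messenger pppGpp would assume that real binders clear the hit threshold. Yet selective ones can fall just short, probably because other proteins catch the probe and raise the background. Follow-up confined to hits never finds them.

The program FTMap likewise scores drug pockets by how many clusters of simulated probes they attract. A cutoff taken from soluble proteins excludes many real pockets in membrane receptors, probably in part because other sites compete for probes. In both fields, a bar set for typical successes removes unusual ones unexamined.

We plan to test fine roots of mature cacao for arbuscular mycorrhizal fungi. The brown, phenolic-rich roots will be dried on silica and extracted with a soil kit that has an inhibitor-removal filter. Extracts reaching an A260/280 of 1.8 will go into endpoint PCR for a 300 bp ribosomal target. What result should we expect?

Here too, a borrowed score controls entry to the real test, so workable cases that lack the score will vanish. The ratio is the threshold, and a coloured but amplifiable extract is the missed binder or pocket. We may end up reporting few testable trees. Reranking would not help, because absorbing ultraviolet light and inhibiting polymerase are different properties.

On limited evidence, soil-kit extracts of coffee roots amplify with A260/280 near 1.1 and A260/230 near 0.3, while CTAB extracts with slightly better ratios can fail. Cacao may behave similarly, which this check will settle.

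1. Keep every kit extract, including those with the worst ratios.
2. Dilute to a nominal 20 ng/µL, although the reading is probably inflated.
3. Amplify 2 µL in 25 µL with AMV4.5NF and AMDGR for 35 cycles.
4. Accept a distinct band near 300 bp beside a blank no-template control.
5. Retry failures with more template, less template and a spike of amplifiable DNA before re-extracting.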